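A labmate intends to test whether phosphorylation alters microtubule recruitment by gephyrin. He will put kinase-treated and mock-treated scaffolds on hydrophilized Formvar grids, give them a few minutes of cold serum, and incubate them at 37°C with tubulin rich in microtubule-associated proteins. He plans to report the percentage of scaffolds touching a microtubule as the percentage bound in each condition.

The plan lacks a measure of accidental contact. Growing microtubules adhere to this film despite brief cold blocking, so equal percentages could mean either that phosphorylation has no effect or that neither scaffold binds.

The essential addition is a third set of grids bearing latex beads about as large as the scaffolds. After adsorption, all three sets should get 10 minutes of 10% goat serum and 3 minutes of 5% bovine serum albumin, on ice in 20 mM Tris-buffered saline, pH 7.5. He should rinse with cold tubulin buffer, then apply 10% goat serum for 15 minutes at 37°C, with protease inhibitors at 1:100 in both serum steps. The warm step is said to be necessary, although equal time on ice might serve as well. Some sticking will survive it.

He should also image tubulin alone, so that he can recognize and omit particles that mimic gephyrin. I would approve the revised plan, with recruitment claimed only for a condition whose contact fraction stands well above that of the beads.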